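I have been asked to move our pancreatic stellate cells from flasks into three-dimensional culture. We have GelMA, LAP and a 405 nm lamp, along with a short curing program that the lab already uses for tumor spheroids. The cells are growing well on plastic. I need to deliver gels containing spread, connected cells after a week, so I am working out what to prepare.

The natural first move is to harvest the cells and borrow the spheroid settings. But illuminated LAP makes radicals, the likely reason stellate cells can die at doses that spheroids tolerate. I could end up with round, dying cells and call them quiescent.

Antioxidant in the gel could hinder setting, so I need to load the protection into the cells. Just before harvest, I will give them 5 mM N-acetylcysteine, from a pH 7 stock, in medium for two hours at 37 °C. Going higher can protect less well. After three PBS washes, I will detach them and suspend one million cells/mL in 10% GelMA with 0.1 mg/mL LAP. That is only 0.01% w/v, so I must check our recipe. I will cure promptly at 5.5 mW/cm² for 120 seconds and feed with ordinary medium.

Protection will be partial, and I should cast gels without pretreatment alongside. On day 7, I will look for star-shaped networks and run a live/dead stain before interpreting any round cells.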